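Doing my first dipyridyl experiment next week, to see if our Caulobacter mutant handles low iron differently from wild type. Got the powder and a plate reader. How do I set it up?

Run both strains across a range of dipyridyl concentrations, since the useful window is narrow.

1. Make 100 mM 2,2'-dipyridyl in ethanol (15.6 mg/mL), wearing gloves because it's toxic.
2. Prepare PYE with final concentrations of 0, 50, 75, 100, 150 and 200 µM, keeping ethanol equal. Include 150 µM plus 100 µM fresh ferrous sulfate to check that iron rescues growth.
3. Dilute exponential cultures to OD600 0.02 in 150 µL per well, using three independent cultures per strain. Include blanks and fill edge wells with water.
4. Shake at 30 °C, reading every 15 minutes for 24 to 36 hours.
5. Compare growth rate and yield with each strain's untreated control, focusing on doses that partly inhibit wild type.

If clumping makes the curves noisy, spot tenfold dilutions on dipyridyl agar instead.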